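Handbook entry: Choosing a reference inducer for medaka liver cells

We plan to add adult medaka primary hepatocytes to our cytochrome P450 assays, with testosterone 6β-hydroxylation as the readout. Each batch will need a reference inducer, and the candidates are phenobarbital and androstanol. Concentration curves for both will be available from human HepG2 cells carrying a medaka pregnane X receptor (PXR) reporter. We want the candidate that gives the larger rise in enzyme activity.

The usual approach is to pick the compound with the taller reporter curve, but a reporter can put maximal effects in the wrong order. In zebrafish, phenobarbital has a lower reporter maximum than androstanol, yet gives about twice the maximal hydroxylation in hepatocytes. Whether medaka behave alike is unknown, so make the choice in the medaka cells.

1. Plate the hepatocytes. As a starting point, borrow the zebrafish conditions of 500,000 cells per well in 24-well plates on Matrigel (1:47) at 26°C. Use one preparation for both compounds so that batch differences cannot decide the order.
2. Center each dilution series on its reporter midpoint. This gives a first guess at the active range, which the hepatocyte curve will refine.
3. Extend phenobarbital to about 3 mM and androstanol to about 200 μM. Phenobarbital can need millimolar concentrations, so a series ending at 100 μM could miss most of its effect.
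4. Include vehicle and viability controls. These establish basal activity and keep cell damage from passing for weak induction.
5. Expose for 48 hours, refreshing the dosing medium in half the wells. This tests whether loss of inducer limits the response.
6. Measure testosterone 6β-hydroxylation and compare the curve maxima. This is the most important step, since the reference is being chosen for its effect on this activity.
7. Compare the order with the reporter's. If it is reversed and refreshing closes the gap, replenish routinely. If the reversal persists, follow the hepatocytes, and measure the parent compound before attributing it to metabolism. If the orders agree, the reporter ranking can serve provisionally for this pair.

When cells are scarce, omit the refreshed wells and keep the full concentration ranges. Adopt the compound that gives the higher maximum in healthy medaka hepatocytes.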